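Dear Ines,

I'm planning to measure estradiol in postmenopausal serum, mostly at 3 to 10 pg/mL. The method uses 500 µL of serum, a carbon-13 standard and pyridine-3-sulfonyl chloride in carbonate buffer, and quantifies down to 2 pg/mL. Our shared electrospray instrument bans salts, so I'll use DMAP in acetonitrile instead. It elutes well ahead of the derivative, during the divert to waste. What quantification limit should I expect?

Dear Paul,

Most people would fear ion suppression from the amine, but yours goes to waste before the derivative arrives.

I am more concerned that an ingredient is being replaced to suit the instrument, when it also drives the reaction. A substitute can be a famous catalyst and still make less product with a particular partner. Labelled standards conceal this, because they fall short by the same fraction, leaving the ratio right and the signal small.

That applies to DMAP here. Expect about 40% of the carbonate yield and, at unchanged noise, a limit near 5 pg/mL, which would cost you the lowest part of your range. The size rests on one laboratory's evidence. With dansyl chloride the yield is about 70%, and DMAP does promote reaction with an activated aryl fluoride, so each reagent needs its own choice of base.

Use quinuclidine, which matches carbonate with both sulfonyl chlorides, possibly because a stronger base deprotonates the phenol better. Add the free base in acetonitrile to the dried extract with the reagent, supplying enough to neutralize the HCl released, plus an extra equivalent if the reagent is a hydrochloride. Start at 60 °C for 15 minutes, which needs confirming for your reagent. Check that absolute areas approach those of carbonate controls, desalting both sets identically, and then establish the limit in serum.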